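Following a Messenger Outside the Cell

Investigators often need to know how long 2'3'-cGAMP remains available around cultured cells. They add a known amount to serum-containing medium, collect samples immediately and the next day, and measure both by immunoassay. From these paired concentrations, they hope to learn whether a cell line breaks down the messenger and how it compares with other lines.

The customary choice is ordinary fetal bovine serum, but its soluble ENPP1 destroys cGAMP and makes inactive cells appear active. Charcoal-stripped serum can lack this activity. Although stripping targets small molecules, keeping most of the protein does not guarantee keeping every enzyme functional. In such medium, expect most cGAMP to last overnight unless the cells provide active ENPP1.

Wash the cultures into medium containing 10% stripped serum, and include cell-free wells and ENPP1-expressing controls. Add 100 ng/mL cGAMP, then sample at zero and about 20 hours.

The dilution factor is the expected concentration divided by the standard curve's midpoint. Dilute cell-free and ENPP1-negative samples just like the starting samples, since assuming heavy loss can leave them tenfold or more too concentrated. For other cultures, add less diluted samples too.

Recovery equals final concentration divided by initial concentration, and cell-dependent loss equals 1 − (recovery with cells / cell-free recovery).

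The evidence covers one commercial product, and the mechanism is unknown. Confirm nearly complete cell-free recovery for every lot.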